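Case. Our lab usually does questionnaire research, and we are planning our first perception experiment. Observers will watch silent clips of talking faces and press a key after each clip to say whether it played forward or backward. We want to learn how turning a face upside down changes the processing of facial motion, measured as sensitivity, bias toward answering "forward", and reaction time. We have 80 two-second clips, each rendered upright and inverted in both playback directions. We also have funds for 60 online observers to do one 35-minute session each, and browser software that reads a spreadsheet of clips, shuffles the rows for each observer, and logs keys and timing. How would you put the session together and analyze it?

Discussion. Let's see what fits first. Eighty clips in four versions make 320 trials, and at about four seconds each that is 21 minutes, leaving room for instructions, practice and breaks. The easy thing would be to put them all in one spreadsheet and shuffle.

What would then differ between upright and inverted trials? The footage is identical, and shuffling balances fatigue, so I can drop those. Repeats might let people carry answers between versions, but without feedback I would expect that mainly to dilute the effect.

Inverted faces also look stranger and are probably harder, though, and that bothers me more. People may answer "forward" whenever the movement looks natural enough. Observers are known to carry much the same decision standard across intermixed conditions, so inverted clips could draw "backward" answers simply by looking odd beside upright ones. Anyone trying to use both keys equally would then push upright clips toward "forward". You could get a convincing bias difference produced partly by the mixture, and bias is one of your outcomes. Unpredictable flips also make people search for the mouth afresh, which could affect sensitivity and speed.

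Separate blocks would let observers settle on a standard and a place to look for each orientation. They introduce order effects, but those can be balanced. I cannot say how large the mixing effect would be, but I am fairly confident that blocking answers your question better.

So I would run four blocks of 80, each from its own shuffled sheet, with every clip once per block, half playing forward, and all versions covered across the session. Randomly assign thirty observers to upright, inverted, inverted, upright, and thirty to the opposite pattern.

For analysis, treat "forward" to a forward clip as a hit and to a backward clip as a false alarm. Fit a probit mixed model predicting that answer from direction, orientation and their interaction, with centered codes and effects varying by observer and clip. The interaction gives the sensitivity change, and orientation gives the bias change. Compare log correct reaction times from clip offset as a secondary outcome, since people may decide while still watching.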